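An assay that reaches its maximum on a fraction of normal activity conceals the loss of the rest. Consider plaques, the clearings made by phages on a bacterial lawn. A bacterial defense can reduce phage multiplication without reducing their number, probably because a few progeny per infection still produce a clearing.

Cold detergent extraction is similarly forgiving. Proteins associated with membrane rafts stay insoluble whether their association is firm or feeble. A mutant can therefore resemble wild type until extraction is performed near 20°C, where only the firmer association holds.

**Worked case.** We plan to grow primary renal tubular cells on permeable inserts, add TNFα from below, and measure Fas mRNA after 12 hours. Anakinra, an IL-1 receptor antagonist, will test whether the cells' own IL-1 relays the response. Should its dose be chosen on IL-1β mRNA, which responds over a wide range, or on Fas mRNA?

The first option lets one output vouch for another, although a large loss of input may leave the second at its maximum. Fas, like the plaque count or the cold pellet, could look intact, and we would wrongly dismiss IL-1.

Choose Fas, because the two transcripts saturate at very different doses. Against 2.5 ng/ml IL-1β, 200 ng/ml anakinra can cut IL-1β mRNA roughly tenfold yet spare Fas, probably because about 2% of that ligand activity suffices.

Determine the 12-hour Fas dose-response down to baseline. Then titrate anakinra against an IL-1β dose that gives full induction and covers plausible endogenous levels, aiming for near-baseline Fas without toxicity. Repeat this control beside the TNFα inserts. Should it fail, report that sufficient blockade was not demonstrated and that an IL-1 contribution remains possible.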